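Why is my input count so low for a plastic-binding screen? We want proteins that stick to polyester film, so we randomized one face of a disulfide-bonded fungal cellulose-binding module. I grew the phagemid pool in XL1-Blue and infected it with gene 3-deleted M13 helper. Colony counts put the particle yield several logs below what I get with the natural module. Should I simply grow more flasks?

Try changing the producer strain first. XL1-Blue has F pili, so released phagemids may reinfect the culture and spread harmful variants, although this mechanism is unproven. Purify the plasmid pool from cells grown without helper. Electroporate it into an F-negative strain, such as DH5alpha, that already carries the helper genome as a plasmid, aiming for three transformants per clone. Grow overnight at 32°C, selecting for both plasmids, and check whether the titer recovers. Keep F-positive cells for cloning, titering and recovering binders, but make every round's phage in the F-negative host.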